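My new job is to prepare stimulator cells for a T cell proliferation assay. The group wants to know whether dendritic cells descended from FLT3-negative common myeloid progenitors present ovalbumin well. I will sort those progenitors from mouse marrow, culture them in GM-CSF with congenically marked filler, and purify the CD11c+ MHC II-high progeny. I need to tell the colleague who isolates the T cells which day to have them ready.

Most people would name day 7 and stretch to day 9 if the wells looked sparse. That window suits dendritic cells (DCs) from monocyte-dendritic cell progenitors. My starting cells are slow, like granulocyte-monocyte progenitors, whose DCs peak after the second week. I would be sorting before most of my stimulators existed, and I cannot expect heavier seeding or more cytokine to hurry them.

I will therefore provisionally request T cells for day 18 and plan for 21 days of culture. Each well gets 500–1,000 progenitors and 50,000 filler cells, with half the GM-CSF medium renewed every three to four days.

The timing comes from a single laboratory, so I want a pilot before fixing the date. On days 7, 14, 17 and 21, I will multiply live cells by the donor fraction and by the DC fraction among donor cells. The largest number decides the day. Then I will pipette gently and sort live donor CD11c+ MHC II-high cells, leaving out the MHC II-intermediate precursors.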